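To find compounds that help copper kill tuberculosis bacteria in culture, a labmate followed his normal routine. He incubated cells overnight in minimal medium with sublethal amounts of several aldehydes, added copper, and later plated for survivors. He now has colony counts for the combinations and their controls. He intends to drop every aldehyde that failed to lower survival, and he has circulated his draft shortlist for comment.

Counts like these come from living cells meeting two stresses in a particular order, and changing the order can reverse the outcome. Methylglyoxal increases copper killing when the two arrive together, yet protects as a pretreatment. Para-hydroxybenzaldehyde increases killing with a 24-hour lead, yet appears protective without one. His routine could therefore discard a real sensitizer, as could switching everything to simultaneous addition.

Before dropping anything, he should test each aldehyde both 24 hours before copper and together with it, in the same run. Each schedule needs several copper doses and its own time-matched untreated, copper-only and aldehyde-only wells. Plating from undiluted to about 10⁻⁶ keeps either outcome countable.

He can then compute I = log10(combination / aldehyde only) − log10(copper only / untreated). A reproducibly negative value on either schedule earns a place on the shortlist, provided the aldehyde is harmless alone. A positive value shows protection on that schedule only.

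The evidence covers just two aldehydes in one strain background, so he cannot predict which timing his other compounds need.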